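Dear colleague,

A microscopist naturally assumes that weakly stained cells contain little target. But in fixed brain, astrocytes making the marker GFP can stain faintly beside brilliant neurons, probably because fixation conceals what the antibody recognises. Expression then looks mostly neuronal.

A biochemist can be similarly misled by thioflavin T, a dye that glows on amyloid fibrils. With a certain polymer present, fibrils form but the glow barely rises, possibly because they are coated. Both readouts depend on access as well as amount.

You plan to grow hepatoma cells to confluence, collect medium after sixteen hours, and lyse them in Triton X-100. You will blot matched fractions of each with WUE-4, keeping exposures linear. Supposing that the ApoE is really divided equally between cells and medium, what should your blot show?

You are asking one probe to weigh two differently processed pools, and the less accessible pool will always come up short. Your lysate resembles the neurons and your medium the astrocytes, because secreted ApoE can be much more sialylated. Expect slower bands in the medium and probably less than half the signal there, falsely suggesting retention.

WUE-4 under-detects sialylated ApoE even after SDS-PAGE. Masking is only a proposed explanation, and there is no standard correction factor. So incubate equal aliquots of both medium and lysate with and without neuraminidase, starting with an hour at 37°C. Add sample buffer afterwards, run the pairs side by side, recheck linearity, and calculate the secreted fraction from the digested lanes.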